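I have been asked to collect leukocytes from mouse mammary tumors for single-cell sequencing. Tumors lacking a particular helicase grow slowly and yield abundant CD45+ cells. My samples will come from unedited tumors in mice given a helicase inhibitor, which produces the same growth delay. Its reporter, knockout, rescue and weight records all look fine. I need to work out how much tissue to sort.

I cannot borrow the knockout's yield. The inhibitor reaches marrow and leukocytes too, so despite those records it could lower infiltration while slowing growth another way. If it harms dividing cells, I should allow for fewer leukocytes than vehicle tumors give. Evidence for such reversals is sparse and inconsistent, so I will first count CD45+ cells per milligram on day five. Before calling the samples equivalent, I will also test both interventions against controls in normal and Rag2-deficient hosts. If only the drug works without T and B cells, their mechanisms differ.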